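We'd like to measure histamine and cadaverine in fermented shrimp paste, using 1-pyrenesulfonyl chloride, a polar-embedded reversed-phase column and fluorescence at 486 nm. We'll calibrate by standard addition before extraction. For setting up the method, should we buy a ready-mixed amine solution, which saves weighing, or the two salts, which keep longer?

Matrix suppression is the usual fear, but your standard additions address it. What matters for this purchase is that you will identify compounds after reacting them, and a reaction can yield more forms than intended. Restoring metals to the enzyme SOD1, for instance, can also oxidise its cysteines, giving altered protein that passes for the original.

Your corresponding step is labelling. A mixture won't reveal which amine produced which peak, so histamine signal could be discarded or assigned to cadaverine.

Buy the salts. On C18, linear polyamines give single peaks, but fully labelled histamine can give three distant ones, sharing excimer fluorescence and the doubly labelled mass. I would suspect splitting on your column too. Label each amine alone at several concentrations and compare whole gradients with a reagent blank. Watch for the peak that trails cadaverine on C18, secure a resolution of at least 1.5, and add up all confirmed histamine areas in spiked and unspiked samples.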